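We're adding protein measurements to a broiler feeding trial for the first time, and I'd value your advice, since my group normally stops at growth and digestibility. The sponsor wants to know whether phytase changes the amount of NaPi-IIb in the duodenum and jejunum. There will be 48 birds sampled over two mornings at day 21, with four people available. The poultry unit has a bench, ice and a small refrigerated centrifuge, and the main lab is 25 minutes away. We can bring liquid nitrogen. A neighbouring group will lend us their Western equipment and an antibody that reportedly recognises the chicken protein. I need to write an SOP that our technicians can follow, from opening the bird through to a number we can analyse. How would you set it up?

Freeze mucosal scrapings at the unit and prepare brush border membranes in the lab, since enrichment makes NaPi-IIb easier to detect. First test the antibody on spare birds.

Sample 24 birds each morning, balancing treatments and keeping feed access consistent. Assign one person each to euthanasia, dissection, scraping, and freezing with records. Take 10 cm from the duodenal loop and mid-jejunum, flush with ice-cold saline, open and scrape on chilled glass. Freeze duplicate aliquots in nitrogen within five minutes and store at −80°C.

Homogenise 0.5 g in 10 mL cold 50 mM mannitol, 2 mM Tris, pH 7.1, with protease inhibitors. Add magnesium chloride to 10 mM and leave on ice for 20 minutes. Spin at 3,000 g for 15 minutes, then spin the supernatant at 30,000 g for 30 minutes. Resuspend the pellet, assay protein, and check that alkaline phosphatase enrichment over homogenate is consistent, typically about tenfold.

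Warm 20 µg in sample buffer at 37°C for 20 minutes, as boiling aggregates transporters. Balance treatments across gels, with a pooled reference on each. Divide unsaturated band intensity by lane total protein, then by the reference's equivalent value. Analyse that ratio for each segment, with pen as the experimental unit.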